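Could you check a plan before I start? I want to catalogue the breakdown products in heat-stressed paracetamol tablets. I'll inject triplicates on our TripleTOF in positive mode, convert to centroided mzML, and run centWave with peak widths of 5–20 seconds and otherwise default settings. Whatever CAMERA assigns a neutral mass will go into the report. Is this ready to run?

Not quite. A product reaches your report only if a second, usually weaker, signal is recorded alongside its main one. Whenever recognition hangs on evidence that real cases often lack, those cases go uncounted without any error message. Fisheries analysts meet this when they recognise a port call only by a position logged inside the port. Transmitters can fall silent there, so real calls vanish and two trips read as one.

Your equivalent of the in-port position is an adduct or fragment, without which CAMERA cannot turn [M+H]+ into a mass. Your catalogue is likely to come out short, particularly of minor products, and the tablets will seem more stable than they are.

The culprit is centWave's default `prefilter = c(3, 100)`, which drops any trace without three scans reaching 100. With centroided TripleTOF files, that can eliminate most companion ions even though most protonated ions are picked. Lowering `snthresh` won't help, because the prefilter acts first.

Set it to `c(0, 0)` and accept a slower run. Inject paracetamol and a few known impurities at realistic levels, note their companions in the raw spectra, and require your settings to preserve them. Group by retention time, and loosen the peak-shape correlation cutoff if it pulls known partners apart.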